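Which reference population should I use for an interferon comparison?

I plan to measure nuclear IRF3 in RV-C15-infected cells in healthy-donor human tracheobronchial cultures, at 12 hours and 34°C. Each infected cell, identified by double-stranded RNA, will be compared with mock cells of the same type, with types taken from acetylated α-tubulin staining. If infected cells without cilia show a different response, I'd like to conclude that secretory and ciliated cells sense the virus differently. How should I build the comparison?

Best answer: Define the groups by FOXJ1 before you compare IRF3. Under your conditions, the virus replicates mainly in FOXJ1-positive cells, and an apical tuft is visible on only some. Your "secretory" group would include ciliated-lineage cells matched to the wrong mock reference, so an apparent cell-type difference could come from the sorting itself. This pattern has been seen in images but not tallied, and other labs' results are mixed, so check it in your cultures.

Stain infected and mock inserts for FOXJ1 alongside your other markers, and use orthogonal confocal views to assign signals to cells. Score FOXJ1 and tufts in the same infected cells. You should find untufted, FOXJ1-positive cells, which your current plan would mislabel. Finding many tufted, FOXJ1-negative cells means you need another lineage marker. Don't call FOXJ1-negative cells secretory without a secretory marker, either.

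Then, within each donor, compare IRF3 in infected FOXJ1-positive cells with FOXJ1-positive mock cells, do the same for FOXJ1-negative cells, and keep tuft status as a separate variable.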